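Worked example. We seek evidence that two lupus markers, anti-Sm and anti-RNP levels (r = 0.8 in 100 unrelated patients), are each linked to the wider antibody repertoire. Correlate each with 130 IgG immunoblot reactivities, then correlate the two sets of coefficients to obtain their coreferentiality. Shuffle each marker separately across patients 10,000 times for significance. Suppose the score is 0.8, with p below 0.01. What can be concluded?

I first want to know what this shuffle treats as chance. Permuting each marker separately breaks its link to the 130 reactivities, but it also breaks the link between the two markers. That suits markers that would be independent under the null hypothesis. Mine correlate at 0.8, whether or not either has anything to do with the wider repertoire.

So I imagine anti-Sm and anti-RNP being entirely unrelated to the blot. Each reactivity will still show a small chance correlation with anti-Sm across 100 patients, with a standard deviation of about 0.1. Because anti-RNP varies across those patients in much the same way, it will show much the same chance correlation. The sampling errors in the two sets of coefficients themselves correlate at about 0.8. I therefore expect a coreferentiality near 0.8 with no repertoire link at all, and the score ignores how small the individual coefficients are.

The separate shuffles produce nearly uncorrelated markers and a null distribution centred on zero. Correlations among the blot bands would widen that distribution, but would not move its centre to 0.8. The observed score can thus look highly significant simply because the markers correlate with each other, and that effect is large enough to account for the entire result.

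I can conclude nothing about either marker's link to the wider repertoire from this score and p value, although such links may exist. I would instead shuffle the two markers together as a pair against intact patient blot profiles, which should leave 0.8 looking unremarkable. To address the actual aim, I would test each marker's strength of association, for example its sum of squared correlations, by permutation, excluding bands that represent Sm or RNP themselves. Showing that each contributes independently would also require adjusting for the other marker.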